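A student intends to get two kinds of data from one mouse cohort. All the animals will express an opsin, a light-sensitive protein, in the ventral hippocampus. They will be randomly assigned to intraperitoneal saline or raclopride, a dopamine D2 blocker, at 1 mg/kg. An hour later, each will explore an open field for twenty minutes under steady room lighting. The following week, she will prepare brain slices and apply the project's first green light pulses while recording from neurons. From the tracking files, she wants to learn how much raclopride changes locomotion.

Question 1. When does an experiment involving an opsin and raclopride require drugged opsin-free animals, and does this one?

Answer. They are required when the claim is that a behavioural effect of light stimulation survives the drug. Mice given 1 mg/kg raclopride become more active in an open field during pulsed green light to the ventral hippocampus even if they lack an opsin, while undrugged opsin-free mice do not. Survival therefore means a reliably larger rise in drugged opsin mice than in controls given the same drug and light. Here, however, the first pulses reach slices a week after the behaviour is recorded. The tracking contains no stimulation period, so saline is the right comparison.

Question 2. How should she collect and analyse the distances?

Answer. First, she should keep injection volume, handling and the one-hour delay the same in both groups, and interleave the treatments through the day. Second, she should track every mouse for the same twenty minutes, with the files coded to conceal treatment. Third, she should divide each total distance by twenty, giving one value in metres per minute for each animal. Fourth, she should plot those values and subtract the saline mean from the raclopride mean. Finally, she should calculate a 95% confidence interval for that difference. Welch's method is suitable because the groups are independent and need not have equal spread.

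Question 3. What can she conclude if the whole interval falls below zero?

Answer. She can conclude that raclopride reduces locomotion in these mice over that period, by the estimated amount. Both groups carry the opsin and experience the same room lighting, and treatment is assigned at random. Any change in activity over time that the drug causes is part of the effect she wants to measure. She should proceed with her two groups and report the difference with its interval.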